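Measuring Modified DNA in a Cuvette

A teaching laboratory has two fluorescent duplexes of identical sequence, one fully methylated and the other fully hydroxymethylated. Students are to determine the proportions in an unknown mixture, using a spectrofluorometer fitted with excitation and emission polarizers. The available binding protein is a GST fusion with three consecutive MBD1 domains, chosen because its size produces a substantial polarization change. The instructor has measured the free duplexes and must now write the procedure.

The customary procedure is to titrate protein in physiological saline and work where the signal is large. However, at 150 mM NaCl this fusion shows essentially no methylation preference, so a large signal says little about composition. Multiple domains probably reinforce nonspecific attraction to the DNA backbone, in a cuvette just as in a microplate. Higher salt suppresses this attraction, but also makes more protein necessary.

1. Prepare each duplex at 10–20 nM in 20 mM HEPES, pH 7.4. Hold the temperature constant, subtract blanks, and apply the instrument's G-factor correction.
2. Begin with 300 mM NaCl and 0.5 µM fusion. If the exercise instead compares fully methylated with hemimethylated DNA, begin with 400 mM NaCl and 1.5 µM fusion, plus 0.5 mM each of EDTA and DTT.
3. Titrate both duplexes at several salt concentrations from 150 to at least 400 mM, continuing to several micromolar protein. Ending either range early can miss the useful conditions entirely.
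4. Fit the dissociation constants and calculate r = Kweak/Ktight. Select a salt concentration at which r is large and the methylated duplex still approaches saturation.
5. Set the protein near √(Kweak × Ktight). For simple binding with protein in excess, the usable fraction of the polarization span is (√r − 1)/(√r + 1). Tenfold selectivity therefore provides about half the span.
6. Prepare mixtures containing 0–100% methylated duplex at constant total DNA. Read after 10–15 minutes, confirm linearity, and interpolate the unknown under identical conditions.

These starting values rest on one DNA sequence, and agreement among laboratories is incomplete. The instructor should therefore verify them with the class materials and repeat the salt series whenever the construct changes. A single domain may discriminate adequately at 150 mM. Whether competitor DNA could substitute for high salt is untested.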